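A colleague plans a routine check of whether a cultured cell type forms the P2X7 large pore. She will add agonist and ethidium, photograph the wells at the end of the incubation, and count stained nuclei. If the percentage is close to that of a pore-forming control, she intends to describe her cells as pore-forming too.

Similar percentages would not justify that description. HCLE corneal monolayers rival fibroblasts on this count, yet their uptake begins later and the bigger dye TO-PRO-3 remains undetectable in attached cells. She needs to learn how her own cells behave.

I would have her follow each dye continuously in separate wells of both cell types, with vehicle and selective antagonist controls, comparing onset and positive fractions among attached cells. Antagonist-sensitive uptake of both dyes in both cultures supports her claim. If hers admit just ethidium, she should report that observation and withhold a verdict on the pore.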